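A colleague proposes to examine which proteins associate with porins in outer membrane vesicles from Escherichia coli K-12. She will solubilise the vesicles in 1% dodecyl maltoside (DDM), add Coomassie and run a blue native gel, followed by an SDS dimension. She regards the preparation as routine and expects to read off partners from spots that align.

Wash a portion first: dilute it tenfold in cold native buffer containing 0.5% DDM and reconcentrate once on a 100 kDa ultrafilter, before adding dye. In Porphyromonas gingivalis, directly loaded vesicle extracts smear, masking even abundant complexes, and washing helps considerably. The benefit for E. coli needs checking.

She should run equal protein in three lanes: untreated, diluted to 0.5% DDM without filtration, and washed. A sharp result in either unfiltered lane makes filtering unnecessary. She should adopt the wash if it alone gives sharp bands and retains her porins.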